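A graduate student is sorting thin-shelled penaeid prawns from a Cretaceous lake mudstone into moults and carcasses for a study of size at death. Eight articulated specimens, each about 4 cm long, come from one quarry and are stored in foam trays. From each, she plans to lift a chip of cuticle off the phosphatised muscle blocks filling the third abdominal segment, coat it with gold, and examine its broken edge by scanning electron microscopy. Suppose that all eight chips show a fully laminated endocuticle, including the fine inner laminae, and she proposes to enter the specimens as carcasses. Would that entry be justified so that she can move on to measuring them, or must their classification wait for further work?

The microscope would record lamination in a cuticle chip, while she needs to know whether an animal was inside that cuticle at burial. The usual connection is that the inner endocuticle is resorbed before moulting, so intact inner laminae favour a carcass. Taken alone, that has weaknesses. Resorption can be incomplete, the layers are hard to distinguish in thin shells, and mineral growth can mimic or obscure fine banding. One chip also samples very little of the body.

But consider where she is getting the chips. Each comes off phosphatised muscle filling the third abdominal segment. A moulting prawn takes its abdominal muscle with it, so the shed skeleton has none to fossilise. All eight specimens therefore already contain more direct evidence of a body than the laminae could supply.

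Could the filling mislead her? Mud or mineral cement can occupy an empty moult, but neither would be expected to organise itself into muscle blocks. Scraps of tissue at attachment sites wouldn't fill a segment, and muscle from another animal wouldn't end up in anatomical position inside eight articulated prawns. Even an individual that died while moulting would still be a carcass, with a valid size at death.

The single quarry and small sample limit how widely she can generalise about sizes, but have no bearing on what these individuals are. Nor could storage in foam create the internal anatomy. Since even missing laminae wouldn't overturn the muscle evidence, chipping would damage the specimens without changing their classification.

Yes, she can enter all eight as carcasses and start measuring, recording the phosphatised muscle as the reason. I'm very confident of that identification. The cuticle chips and electron microscopy are unnecessary for it.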